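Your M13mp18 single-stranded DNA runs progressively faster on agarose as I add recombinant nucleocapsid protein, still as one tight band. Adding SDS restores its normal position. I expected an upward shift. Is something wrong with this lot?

Nothing you describe suggests a faulty lot. Faster migration is a recognized behavior of mature nucleocapsid protein on long single-stranded DNA, and your SDS result is the key control: degraded DNA would not return to its original position when the protein is removed.

Free M13mp18 is a loosely folded circle of about 7,250 nucleotides. Nucleocapsid protein draws it into a compact particle that passes through agarose more easily, which can outweigh the added mass and partial charge neutralization. The familiar upward shift is typical of short probes, or of proteins that hold the DNA in a bulkier form. Your single tight band suggests that the protein is distributed fairly evenly among the circles.

For your next experiment, these points should help:

- Express the titration as protein per nucleotide. DNA at 1 ng/µL is about 3 µM in nucleotides, and full compaction typically takes one protein per eight to ten nucleotides, or roughly 0.3 to 0.4 µM.
- Expect the downward shift to level off near saturation. Excess protein or more concentrated DNA can make the compact particles aggregate, causing smearing or retention in the well. In that case, reduce the concentration and use about 100 mM NaCl and 1 mM magnesium, since low salt or omitting magnesium also favors aggregation.
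- Run DNA alone on both sides of the series, with an SDS-treated reaction alongside, so that small shifts are easy to measure.
- Use SDS-free loading dye for native samples and stain after the run, since both detergent and DNA stains can disturb the complexes.
- Quantify by migration distance, because bound protein can reduce staining and make DNA appear to be lost.

If you would like a conventional upward shift as a control, E. coli SSB or T4 gene 32 protein should give one with this same DNA. For a binding constant, fluorescence anisotropy with a short labeled oligonucleotide is more suitable, because M13 mobility reflects both binding and shape. For simply demonstrating binding, your dose-dependent, reversible shift is already good evidence, and you can continue with this lot.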